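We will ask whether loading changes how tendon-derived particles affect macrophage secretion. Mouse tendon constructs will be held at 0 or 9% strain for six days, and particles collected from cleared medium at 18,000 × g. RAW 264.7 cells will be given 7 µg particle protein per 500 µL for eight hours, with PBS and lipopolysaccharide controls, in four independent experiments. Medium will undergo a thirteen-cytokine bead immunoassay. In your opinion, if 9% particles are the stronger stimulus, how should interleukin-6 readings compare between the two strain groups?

Dosing both groups with equal particle protein makes this a comparison of potency per microgram. PBS supplies the baseline, lipopolysaccharide confirms that the cells can respond, and eight hours is long enough for interleukin-6 to accumulate.

Since both cell types are murine, the assay would also detect any tendon-derived interleukin-6 arriving with the particles. For this to distort the comparison, the amount carried over would have to rival what the macrophages make. Interleukin-6 is a small soluble protein that does not sediment at 18,000 × g, so nearly all of it stays in the discarded supernatant. As a rough illustration, a few microlitres of residual medium at 1 ng/mL would add about 10 pg/mL to a well, whereas well-stimulated RAW 264.7 cells can release hundreds to thousands of pg/mL. Carryover is unlikely to determine the ranking.

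If the 9% particles are the stronger stimulus, interleukin-6 should read higher in the 9% group than in the 0% group, with PBS at or near baseline and lipopolysaccharide probably highest.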